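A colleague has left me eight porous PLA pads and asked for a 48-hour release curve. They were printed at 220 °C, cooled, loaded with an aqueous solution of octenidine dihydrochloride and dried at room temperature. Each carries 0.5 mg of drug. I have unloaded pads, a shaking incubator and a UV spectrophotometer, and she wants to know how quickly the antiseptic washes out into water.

Did the drug ever get hot? Octenidine that passes through a melt at about 220 °C can become poorly water-soluble, and then I would start with a surfactant medium, sized to the heated drug's solubility. Here it went on after the pads had cooled, so it is still the ordinary soluble salt and water is suitable. I will shake each pad in 20 mL at 37 °C, ample to dissolve three times its load. I will read samples at 280 nm against unloaded-pad blanks, replace what I withdraw and correct the totals for sampling.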